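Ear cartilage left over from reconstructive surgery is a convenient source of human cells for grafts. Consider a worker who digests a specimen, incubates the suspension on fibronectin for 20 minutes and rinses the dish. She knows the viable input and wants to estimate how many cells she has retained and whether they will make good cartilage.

Customary practice borrows articular yields and trusts stem cell markers, but both can mislead. About half of human septal cells can attach, greatly exceeding articular or progenitor estimates. After culture they resemble unattached and unsorted cells in markers and growth, without demonstrated matrix superiority over unsorted cells.

Ear yields need their own measurement, so subtract rinsed-off cells from input and confirm microscopically. Compare all three populations, passage-matched, for three-dimensional matrix, collagens I and II, and three-lineage differentiation. Collagen expression and unattached cells' multipotency remain contested, and laboratories differ, so test several donors.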